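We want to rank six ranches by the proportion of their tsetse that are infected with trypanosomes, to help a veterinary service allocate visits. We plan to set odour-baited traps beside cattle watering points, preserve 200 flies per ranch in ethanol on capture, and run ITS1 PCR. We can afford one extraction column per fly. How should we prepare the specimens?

You will be inferring infection from whatever DNA ends up in a tube. Any bulk extract merges what is established in an organism with what it happens to be carrying, and credits both to the organism. Algae grown with selenite show this: selenite clinging to their surfaces survives saline washes and is reported as intracellular.

Your incidental cargo is cattle blood. Swallowed trypanosomes amplify whether or not they infect the fly, so whole flies would overstate infection, and a ranch could rank high simply because its cattle have parasites in their blood.

No wash reaches a meal, so leave out the abdomen. Preliminary evidence puts the persistence of ingested trypanosome DNA at up to eight days there, but only 24 hours in heads. Remove each head with its proboscis using a fresh blade, freeze and crush it, and elute from your column in about 60 µL. This extract detects T. vivax, T. congolense, the symbiont Sodalis and, far more often than dissection suggests, T. brucei. Rank the ranches on head positivity, reported as a proxy for infection.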